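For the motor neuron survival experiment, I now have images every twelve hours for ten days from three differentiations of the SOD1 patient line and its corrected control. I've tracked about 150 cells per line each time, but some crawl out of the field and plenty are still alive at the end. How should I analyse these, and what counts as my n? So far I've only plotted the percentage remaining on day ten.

Use survival analysis on the individual cells, but treat your biological n as three differentiations. Cells that leave or outlive the experiment are censored, meaning they contribute for as long as you saw them alive.

1. Make one row per cell with line, differentiation, well, time and outcome. Apply one death criterion, such as soma fragmentation, ideally blinded.
2. Censor cells that leave at their last visible frame, and survivors at day ten. Compare departure rates between lines, since censoring can bias the result if healthier cells move more.
3. Plot Kaplan-Meier curves for both lines, separately for each differentiation. These replace percentage remaining, which confuses migration with death.
4. Fit a Cox model per differentiation to get patient versus control hazard ratios. In R, coxph handles the tied times from twelve-hour imaging by default.
5. Show all three ratios, then calculate the mean log hazard ratio and its t-based confidence interval, and convert back. Expect a wide interval. A pooled log-rank test on roughly 900 cells would overstate your certainty.

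If the curves clearly cross, compare restricted mean survival over ten days instead, paired by differentiation. If the result is borderline, more differentiations will help more than more cells. Your conclusion applies to this isogenic pair, so generalizing would take another patient's pair.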